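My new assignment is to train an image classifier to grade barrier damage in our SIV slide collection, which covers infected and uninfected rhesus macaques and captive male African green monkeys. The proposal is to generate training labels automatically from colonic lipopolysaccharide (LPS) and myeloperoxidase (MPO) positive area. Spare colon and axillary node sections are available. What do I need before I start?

The labels need the most thought, because the software will learn whatever error I put in them. There is a captive population of adult male green monkeys whose uninfected colons are as heavily stained for both markers as those of some rhesus with chronic SIV. Their lining is nevertheless mostly intact, and their axillary nodes hold hardly any microbial signal. If ours are similar, automatic labels would teach the model that normal green monkey tissue is diseased.

I therefore need a separate uninfected reference for each species. I will average lamina propria positive area over 9–12 random 200× fields per animal and express it relative to that reference.

I also need the percentage of epithelial length missing claudin-3, from 3–4 stitched 100× composites, and LPS-core and E. coli stains of colon and node. A negative node must not override clear breaks, since node LPS is high in only some infected rhesus.

I will ask a pathologist to weigh these three kinds of evidence for each animal, and I will train on those grades.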